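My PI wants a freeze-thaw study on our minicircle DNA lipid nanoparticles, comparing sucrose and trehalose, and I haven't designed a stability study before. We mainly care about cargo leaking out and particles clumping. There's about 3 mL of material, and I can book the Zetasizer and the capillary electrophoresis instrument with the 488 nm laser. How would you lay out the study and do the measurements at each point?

I would compare 10% w/v sucrose, 10% trehalose and no sugar after zero, one, three and five cycles, with three separate tubes per point. For each arm, mix 0.5 mL of particles with 0.5 mL of 20% sugar in your formulation buffer, or buffer alone. Make fifteen 60 µL aliquots, keeping three at 4 °C until the end to separate ageing from freezing damage. This leaves half your stock for method checks and repeats. If you are using PBS, consider exchanging into Tris first, since phosphate acidifies on freezing.

Freeze at −80 °C for at least two hours, thaw for 15 minutes at room temperature and mix gently. Measure the baseline immediately, then stagger the cycles so the final thaws coincide, and randomise the run order.

For clumping, note any cloudiness, then dilute 10 µL about 50-fold in filtered buffer and record Z-average, PDI and intensity distribution three times at 25 °C. Dilution makes the sugar's viscosity nearly negligible. Do not filter or spin the samples, as that removes the aggregates.

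For leakage, use reversed polarity, since the normal polarity and pressure used for mRNA can hide free DNA under the particle peak. Rinse a 50 µm, 40 cm silica capillary with a dynamic neutral coating to suppress electroosmotic flow, and fill with 25 mM Tris at pH 8.0 containing 1:10,000 SYBR Green. Inject stained sample for 10 seconds at 1 psi and run at −10 kV (cathode at the inlet) with 0.6 psi forward pressure. Free DNA should arrive first. These are plasmid settings, so check beforehand that naked minicircle separates from the particles and that a spike recovers at 80–120%.

Run each sample intact for free DNA and lysed for total, against matrix-matched minicircle standards. Lyse for ten minutes in 10–50% propanol, choosing a level where release plateaus, as Triton micelles may disturb the separation. Divide free by total concentration, because encapsulated DNA stains too weakly for direct peak comparisons. Allow several days for the roughly 90 injections plus standards, staggering thaws accordingly, or use PicoGreen with and without 0.5% Triton X-100 if time is short.

Agree on limits in advance, such as under 20% size growth, PDI below 0.2 and under five percentage points more free DNA. Watch total DNA too, since a drop suggests precipitation. If the sugars tie, use your reserve to compare them at 5%.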